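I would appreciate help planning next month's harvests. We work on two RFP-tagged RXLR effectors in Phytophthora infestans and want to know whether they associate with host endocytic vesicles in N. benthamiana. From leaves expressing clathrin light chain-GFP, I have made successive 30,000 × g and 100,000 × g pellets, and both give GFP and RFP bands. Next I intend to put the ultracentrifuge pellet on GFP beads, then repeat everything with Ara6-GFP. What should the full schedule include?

Make one change before scheduling anything: use the 30,000 × g pellet as your main bead input. Expect effector to co-purify mostly from there, and faintly if at all from the faster pellet.

Your crude bands show only that bait and effector sediment at the same speed. At 100,000 × g they may be on different vesicles, including some made by Phytophthora. Plant clathrin also stays on membranes through to the early endosome, so the compartments you can capture with cargo are probably larger than a classic coated vesicle.

For each harvest, express the clathrin and Ara6 baits separately and inoculate heavily, as loaded vesicles are rare. Collect leaves on day three or four. Grind without detergent, clear the debris and repeat your two spins. Resuspend each pellet, still without detergent, and give each its own anti-GFP beads. If supplies allow only one capture, choose the slower pellet.

Load eluates by equal starting leaf mass. For each effector, record total RFP signal and RFP divided by captured GFP, and use both to confirm your fraction. An endosomal marker will turn up in both captures, so it cannot decide for you. This comparison is worth doing because the supporting evidence is narrow and gives no established fold difference.

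Then schedule the controls. An RFP-tagged apoplastic protein may enter both pellets but should vanish after capture. ER, Golgi and chloroplast markers should also disappear on the beads' washing, which a sucrose gradient alone will not achieve. To test for direct bait binding, express each effector in the plant without its signal peptide, expecting recovery with a known partner and none with clathrin or Ara6. Check that your puncta take up FM4-64 and that Triton X-100 disperses them while the bait protein remains.

Add protease protection if you want to claim that the effectors are inside.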